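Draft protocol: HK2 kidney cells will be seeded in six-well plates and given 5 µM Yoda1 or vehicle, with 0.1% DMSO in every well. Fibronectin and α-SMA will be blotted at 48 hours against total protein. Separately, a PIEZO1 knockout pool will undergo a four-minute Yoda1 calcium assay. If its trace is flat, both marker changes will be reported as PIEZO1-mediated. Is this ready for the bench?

Comments: Solvent effects are the usual complaint, but equal DMSO throughout covers them.

The weak link is the leap from an immediate signal to delayed outcomes. The longer cells sit in a drug, the more opportunity it may have to work through something besides its intended target.

As drafted, the knockout never experiences the 48-hour treatment, so any channel-independent marker change would be counted as PIEZO1's.

PIEZO1 depletion can strongly blunt these markers in HK2 cells, but experience across labs and lines is uneven, and a flat calcium trace doesn't ensure that slow effects are lost. Verify each marker as follows.

1. Treat knockout and scrambled-guide cells together for 48 hours, at several doses with vehicle, in at least three independent experiments.
2. Genotype the pool. At each passage, confirm that the highest Yoda1 dose gives no calcium rise while ATP still does.
3. For each protein, calculate R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with its uncertainty. Claim dependence where controls respond strongly and R is near zero.
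4. Retest any residual in validated null clones before labelling it off-target.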